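A plant biologist would naturally assume that the delivery method giving the brightest reporter is best. In cotton seedlings, however, the Agrobacterium strains that give more signal also provoke more wound-responsive transcription. Why the strains differ is unknown, but apparently normal promoter activity may partly reflect infection.

An electrophysiologist meets something similar when cutting chick retina. Corners tend to start a travelling wave of depolarisation, probably through slight injury, and light responses can fade across the piece. In each case, getting the tissue ready changes the behaviour that we came to observe.

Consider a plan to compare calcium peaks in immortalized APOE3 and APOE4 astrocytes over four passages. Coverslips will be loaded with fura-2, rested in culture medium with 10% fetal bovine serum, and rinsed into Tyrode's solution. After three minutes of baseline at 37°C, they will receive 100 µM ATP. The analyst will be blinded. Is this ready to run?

Notice that the cells' environment changes moments before the test, and remember that identical treatment needn't draw identical reactions. The rinse corresponds to the infection or the cut, and the APOE3 peak to the disturbed signal. That peak will read high, making genotype look unimportant.

We know the direction from these particular lines. Within 2-5 minutes of losing serum, probably its lipoproteins, APOE3 peaks climb to APOE4 levels and a roughly 2.5-fold gap closes. So revise the plan. Cotton must be inoculated and retina must be cut, but this step can simply go. Keep 10% serum in the rinse, perfusate and ATP solution, and run five minutes of withdrawal as a condition of its own.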